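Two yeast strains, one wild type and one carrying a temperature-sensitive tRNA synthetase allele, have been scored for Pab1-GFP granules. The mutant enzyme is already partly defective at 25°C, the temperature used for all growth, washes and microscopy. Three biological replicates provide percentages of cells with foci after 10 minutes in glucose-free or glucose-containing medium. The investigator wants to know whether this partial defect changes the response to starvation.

Let b be the percentage of a strain's cells showing foci after a wash with glucose. Withdrawal adds a response r, so the starved sample measures b + r. Subtracting fed from starved recovers r, and the effect of genotype is

D = r(mutant) − r(wild type).

Now suppose a pretreatment left each strain with only a fraction k of its response. In this simple model, the observed difference would be kD, which disappears as k approaches zero. An hour at 37°C can cause this sort of suppression, which is why alleles needing heat inactivation are better given about 10 minutes.

Here the allele is examined entirely at 25°C. With no heating, k equals 1 and the ordinary difference stands. Neither a heat pilot nor a temperature term is required.

Compute r for each replicate, then estimate D and its confidence interval, pairing strains if they were processed together. A clearly negative D indicates weaker induction. A value near zero speaks only to this partial defect, because the enzyme retains activity.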